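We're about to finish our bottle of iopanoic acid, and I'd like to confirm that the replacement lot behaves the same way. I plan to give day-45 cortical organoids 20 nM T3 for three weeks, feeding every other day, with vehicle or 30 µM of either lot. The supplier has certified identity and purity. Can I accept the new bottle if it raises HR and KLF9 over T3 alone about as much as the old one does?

Yes, that comparison answers your question. These genes mislead when someone expects an uptake inhibitor to lower them, or uses their direction to decide between blocked uptake and blocked breakdown. Under your feeding conditions, weeks of silychristin raise them just as iopanoic acid does. You already know which compound you have, however, and a rise is its expected effect after three weeks.

Divide one batch of organoids from one line among the three arms, with several independent wells in each. Make both stocks fresh and match the solvent concentration throughout. Keep the full exposure, since two or three days will not give a consistent transcript change. Harvest every arm at the same interval after the last feed, and confirm that the tissue is healthy.

Normalize HR and KLF9 to stable reference genes and express each lot as a fold change over T3 alone. Decide beforehand how much disagreement you will tolerate, based on your normal replicate scatter. If both lots raise the two transcripts and agree within that margin, put the new bottle into use.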